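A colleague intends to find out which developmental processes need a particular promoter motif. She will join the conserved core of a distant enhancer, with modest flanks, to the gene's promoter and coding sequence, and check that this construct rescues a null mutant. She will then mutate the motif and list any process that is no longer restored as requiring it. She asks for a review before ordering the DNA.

The plan needs a second enhancer length, because successful rescue does not show that a trimmed enhancer is adequate once a motif is mutated. In *Lotus japonicus nin-2* hairy roots, mutating the *NIN* motif PACE leaves nodules forming with a 5-kb enhancer fragment. With 1 kb it seems to eliminate them, though that loss has been pictured and not tallied. Nobody can yet say whether her gene behaves similarly.

She should make short and long constructs, each with the motif intact or mutated, transform all four into the null mutant in one batch, and score each process separately.

Why would length change the answer? The cause is unknown. A short fragment might be only just strong enough, or the extra flanks might contain an element that stands in for the motif.

If both lengths agree, she can keep the short one for that comparison and confirm any requirement at the native locus. If only the short mutated construct loses a process, she should adopt the long fragment and not list that process as requiring the motif.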